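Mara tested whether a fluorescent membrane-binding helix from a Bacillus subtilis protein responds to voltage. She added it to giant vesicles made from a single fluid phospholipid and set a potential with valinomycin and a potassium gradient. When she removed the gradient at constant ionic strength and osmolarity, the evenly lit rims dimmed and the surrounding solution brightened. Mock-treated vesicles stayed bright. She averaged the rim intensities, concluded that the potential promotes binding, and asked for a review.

Mara's analysis is appropriate. Averaging can mislead in living Bacillus subtilis, where depolarization clusters fluid domains, probably through MreB. A protein such as MurG then stays bound in large and small foci, and the signal outside the large ones needs its own score. Her vesicles contain one fluid lipid and no cytoskeleton, so there are no such domains to gather. A dimmer rim with a brighter solution therefore indicates release. She should report the background-subtracted mean rim intensity relative to the mock treatment, using independent vesicle preparations as replicates, and keep her conclusion.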